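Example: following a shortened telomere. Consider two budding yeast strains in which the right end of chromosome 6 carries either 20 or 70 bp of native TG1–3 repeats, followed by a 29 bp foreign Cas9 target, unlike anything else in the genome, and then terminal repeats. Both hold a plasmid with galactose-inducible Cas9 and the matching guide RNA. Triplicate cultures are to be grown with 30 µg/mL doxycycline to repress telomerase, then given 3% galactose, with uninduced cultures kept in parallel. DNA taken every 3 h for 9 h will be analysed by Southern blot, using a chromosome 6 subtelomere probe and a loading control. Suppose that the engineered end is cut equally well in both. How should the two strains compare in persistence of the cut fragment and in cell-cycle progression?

Both strains share the doxycycline, galactose, Cas9 and cutting efficiency, so the main difference is what remains after cleavage. Twenty base pairs of repeats can hold about one Rap1 molecule, whereas 70 bp can hold roughly four, enough to restrain resection and checkpoint signalling considerably.

One thing that might not cancel is cutting at other telomeres. The uninduced cultures would not share that damage, and a chromosome 6 probe would not show it. However, the guide would need a close match beside a PAM, and your target resembles nothing else in the genome, including the telomeric repeats. Any rare off-target cutting would also occur in both strains. It would have to arrest a large share of cells to obscure the comparison, which is very unlikely.

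The loading control needs a thought too, because the cultures will grow differently. A stable shortened telomere is copied along with the control locus, so division does not dilute its signal. In an arrested culture, cells that escape cutting can gain ground and lower the ratio. With continued induction and only a few doublings in galactose, that should be a modest effect, and it would itself follow from the arrest. The change of carbon source also makes the uninduced cultures an imperfect growth reference, so the two induced strains are the cleanest comparison.

I would expect the cut fragment to appear in both strains, then fade or smear in the 20 bp strain as the end is resected like a double-strand break. Those cells should accumulate with large buds in a G2/M checkpoint arrest. The 70 bp fragment should persist through 9 h, shortening only slightly, and most of those cells should keep dividing, with senescence coming later. Score budding or DNA content at each time point, since the Southern alone will not show the arrest.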